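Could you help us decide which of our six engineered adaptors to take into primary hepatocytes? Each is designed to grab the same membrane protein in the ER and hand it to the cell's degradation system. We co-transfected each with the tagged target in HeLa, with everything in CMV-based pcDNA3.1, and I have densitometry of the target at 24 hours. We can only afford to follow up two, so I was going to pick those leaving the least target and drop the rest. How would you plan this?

Hold off on choosing until you have expressed the target from a milder promoter, such as SFFV U3. At CMV levels, even an excellent adaptor can leave most target intact, probably because the cell's disposal pathway is full. All six could look mediocre.

Keep the adaptors under CMV. At constant adaptor and total DNA, step the target down to the lowest reliably measured level, checking that percentage loss plateaus. Then vary adaptor doses and rank them. This effect isn't established for every system, so if reducing target changes nothing, your existing ranking stands.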